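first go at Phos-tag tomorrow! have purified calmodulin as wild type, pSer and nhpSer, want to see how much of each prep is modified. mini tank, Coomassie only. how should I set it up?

Start with a 15% Tris-glycine gel containing 50 µM Phos-tag and 100 µM MnCl2, with an ordinary stacker. Cast two fresh, along with a matching gel without Phos-tag to show which shifts come from the modification.

Calmodulin's mobility changes with bound metal, so get all three preps into the same low-salt buffer without EDTA, EGTA or phosphate. Add 1 mM MnCl2 to each sample in reducing loading buffer and heat for 5 minutes at 95 °C. Load about 2 µg each of wild type, pSer, nhpSer and a wild type plus pSer mix. If you have lambda phosphatase, add treated samples (30 minutes at 30 °C), since pSer should collapse while nhpSer stays shifted. Skip the prestained ladder, which can distort lanes, and fill empty wells with loading buffer.

Run at about 25 mA per gel, keeping the tank cool. Take one Phos-tag gel until the dye reaches the bottom to score pSer. Stop the other earlier for nhpSer, which may run well above pSer and spread on long runs. Try two thirds of the way down and adjust for your protein, even if wild type and pSer still overlap. Stain the gels whole. Scan without saturation and divide the shifted signal by the lane's total calmodulin signal.

If pSer separation is poor, try 100 µM Phos-tag with 200 µM MnCl2. If nhpSer smears, shorten the run before dropping to 25 µM Phos-tag. A doublet in wild type too suggests metal binding, so try giving every sample 1 mM CaCl2 instead of the added manganese.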